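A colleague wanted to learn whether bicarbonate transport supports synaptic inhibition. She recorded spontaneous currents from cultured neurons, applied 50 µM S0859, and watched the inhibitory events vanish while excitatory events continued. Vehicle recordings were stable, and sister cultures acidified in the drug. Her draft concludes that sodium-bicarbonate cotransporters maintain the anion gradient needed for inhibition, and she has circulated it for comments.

The conclusion does not yet follow. S0859 can behave like a GABA-A antagonist at this dose, silencing postsynaptic responses within minutes without suppressing glutamatergic ones. That would produce these very traces, with or without acidification. The action is sparsely documented, and its independence from transport is presumed, so she should measure it.

She should evoke currents with focal 30 µM isoguvacine under tetrodotoxin, before, during and after identical treatment of equally old cultures. Whole-cell recordings at several voltages, with chloride defined and pH heavily buffered, will let her fit I = g(V − E_GABA). A gradient change mainly shifts the reversal potential, whereas receptor block flattens the slope. She should compare 1 − g_drug/g_baseline with vehicle, then see whether an equivalent gabazine block reproduces her original observation.

Her transporter claim also needs a knockout or knockdown, checked by pH recovery, that weakens inhibition while leaving GABA-A conductance intact. At present, the draft should say: "S0859 suppressed inhibitory currents. We have not distinguished GABA-A inhibition from cotransporter inhibition."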